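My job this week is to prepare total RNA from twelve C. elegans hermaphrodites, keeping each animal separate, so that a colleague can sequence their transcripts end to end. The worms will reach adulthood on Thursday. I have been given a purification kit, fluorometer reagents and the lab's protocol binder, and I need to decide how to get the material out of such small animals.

Fragmented RNA can give the same concentration reading as intact RNA. My fluorometer would therefore miss the damage that the usual warm detergent and proteinase K soak can cause, and shearing or purifying afterward would not rescue it. Since soaking adds no yield, I am dropping it. Each whole worm goes into guanidine-based RLT with 1% beta-mercaptoethanol, straight onto the bead mill, and then through the kit. Preservation is only established for pools, so I will first confirm sharp ribosomal peaks from batches of about 30 and later check each animal's cDNA length.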